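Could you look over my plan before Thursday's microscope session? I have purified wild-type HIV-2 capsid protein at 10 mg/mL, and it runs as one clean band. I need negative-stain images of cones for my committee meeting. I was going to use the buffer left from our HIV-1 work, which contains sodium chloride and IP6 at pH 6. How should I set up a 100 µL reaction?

Make a fresh buffer with glutamate, because HIV-2 capsid assembly depends on the anion. NaCl generally gives nothing even at 3 M with IP6, whereas 1 M glutamate turns the solution cloudy within minutes. Move to pH 7.0 as well, since pH 6 would give you mostly small spheres.

1. Mix 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, each at pH 7.0, with 1 µL of water.
2. Add 52 µL of your protein last, giving 200 µM, and incubate for an hour at 37 °C.
3. Put 3.5 µL of unpelleted reaction on a grid for 90 seconds, then wash and stain with 2% uranyl acetate.
4. Classify at least 50 particles from several grid positions.

Expect cones and tubes with some spheres. For more cones, concentrate your stock and work toward 500 µM at the same pH. Results differ between labs, so before Thursday, run a NaCl reaction alongside and compare absorbance at 350 nm against protein-free blanks.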